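Dear student,

A clinical microbiologist would expect an infected kidney stone to grow something however it was crushed. But brief hand grinding can give a blank plate where bead beating gives colonies, probably because organisms stay lodged in coarse pieces.

People extracting sputum RNA meet something similar. Their DNA-removal column misses bacterial DNA, probably because it is still inside unbroken cells. Both procedures can deal only with what has been let out. Now consider your plan.

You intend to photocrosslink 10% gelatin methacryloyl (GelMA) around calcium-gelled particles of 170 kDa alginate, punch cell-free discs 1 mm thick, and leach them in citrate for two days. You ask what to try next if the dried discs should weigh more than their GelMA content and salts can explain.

Your wash, too, collects only what escapes an enclosure, so it may remove less than you expect. GelMA is your stone, and long alginate chains probably stay caught in it after citrate takes their calcium. You could be calling a composite pure GelMA.

Beads would ruin your scaffold, so make the chains smaller. The 170 kDa grade can persist for two days, while about 16 kDa can clear in that time. Stir a covered 20 mg/mL solution at 80 °C for three days, dialyze at 3.5 kDa and freeze-dry. Remake the discs and leach for 48 hours. Not every lab sees this difference, so compare fluorescein-labeled versions of both, imaging the centers before and after leaching.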